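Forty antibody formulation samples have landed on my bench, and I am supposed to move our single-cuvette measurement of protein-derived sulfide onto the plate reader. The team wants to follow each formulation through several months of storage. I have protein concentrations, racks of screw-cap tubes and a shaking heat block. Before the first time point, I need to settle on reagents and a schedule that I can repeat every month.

Proteins give up sulfide in hot alkali alone, whichever instrument reads the color afterwards. That means I have no reason to carry ascorbate over from older recipes. It buys nothing at 37 °C, and with NaOH at 80 °C it takes away much of the signal. A new reader would not fix that.

Repeatability matters most across months, so I choose trisodium phosphate over NaOH. I will dispense 100 µL of a 0.4 M stock onto 0.5 mg antibody in 50 µL, followed by 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. No rack goes on the block without its zinc, because trapping afterwards misses most of the sulfide.

I am tempted to shorten the heating for throughput, but small timing errors matter while release is still climbing. I will budget 45 minutes at 95 °C and verify the plateau for this antibody.

Pelleting, washing and methylene blue development can stay in tubes, with equal volumes transferred for reading at 663 nm. Every plate gets fully processed standards, blanks and albumin. I will label the results alkali-labile sulfur, since antibody disulfides count too.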